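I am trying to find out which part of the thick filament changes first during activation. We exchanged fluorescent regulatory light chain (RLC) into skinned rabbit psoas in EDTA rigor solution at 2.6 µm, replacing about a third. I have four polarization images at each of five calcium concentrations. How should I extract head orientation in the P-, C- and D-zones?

Most people would start with an evenly labeled filament, but that probably underestimates the central label. Overlap began about 0.2 µm from the M-line during your exchange, leaving much of the P-zone exposed. Expect it to be brightest, since easy access appears to outweigh any loosening of RLC on strained heads. Reports from other labs are mixed, so test this in your fibers.

Measure the point spread function (PSF) with beads. Fit total intensity with a PSF-blurred model that has a separate density, ρ, per zone, starting nonspecific binding at 10%. Compare it with a uniform model, because blur also dims the tips.

Judge activation from the order parameter P2 = (3⟨cos²θ⟩ − 1)/2, obtained from your four images, where θ is the probe's angle to the filament. At each calcium concentration, fit zonal values with observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution. Try both density models, which should give similar answers, and check the sarcomere average against whole-fiber P2.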